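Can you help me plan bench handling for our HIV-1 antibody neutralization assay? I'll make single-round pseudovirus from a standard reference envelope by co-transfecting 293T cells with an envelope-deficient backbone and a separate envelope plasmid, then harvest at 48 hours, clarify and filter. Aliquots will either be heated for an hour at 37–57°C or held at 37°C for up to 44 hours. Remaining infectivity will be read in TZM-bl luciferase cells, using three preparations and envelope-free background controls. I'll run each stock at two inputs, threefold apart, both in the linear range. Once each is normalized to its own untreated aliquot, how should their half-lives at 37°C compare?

Let's suppose the two inputs give different half-lives despite clean envelope-free controls, and ask what those controls could have missed.

One candidate is uncleaved gp160, which separate-plasmid expression can produce in excess. It cannot drive entry, though, and we are measuring infectivity, so it adds no signal of its own. Even if it affected the functional spikes, both inputs come from the same stock and have the same particle composition. To separate the half-lives, it would need a concentration-dependent effect, such as competition for receptors, which is unlikely within a verified linear range.

We could also be misled late in the time course, when the lower input approaches background first. Threefold less virus costs us only about 1.6 half-lives of usable range, so fitting points clearly above background deals with that. Sealed tubes and the same medium for both inputs keep evaporation, pH and surface losses comparable.

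Each particle then loses infectivity independently, and normalisation cancels the starting amount. We should see the same half-life at 37°C for both inputs, within experimental error, with raw signals about threefold apart and normalised curves that overlap. For bench handling, we can use that one decay curve for either input and keep pre-incubation times consistent.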